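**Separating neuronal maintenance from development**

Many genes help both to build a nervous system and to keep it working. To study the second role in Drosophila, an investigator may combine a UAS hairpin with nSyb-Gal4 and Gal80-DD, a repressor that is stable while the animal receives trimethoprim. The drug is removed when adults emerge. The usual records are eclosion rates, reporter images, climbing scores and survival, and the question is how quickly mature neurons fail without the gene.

Taken at face value, records from cultures grown at 25°C can exaggerate the speed of adult failure. Repression is incomplete at that temperature, so knockdown gets a head start during development. Most pupae may nevertheless eclose, and even an undetectable reporter does not guarantee healthy neurons.

The remedy is to pair the drug with cooling, which probably reduces Gal4 output to a manageable level. Experimental and control-RNAi progeny are kept at 18°C on food containing 1 mM trimethoprim (0.29 g/L) for the roughly three weeks of development. Newly emerged adults are then housed at 25°C without drug.

Two checks establish the baseline. Climbing on the first day should equal that of controls, after which weekly tests trace the decline. A cellular consequence of the knockdown should also be scarce in larvae and day-1 adults and increase with age.

The evidence covers few genotypes, and drivers differ in their response to temperature, so each new combination needs these checks. Slight leak may persist. The temperature change can also confound circadian work, and the antibiotic can confound microbiome or immunity work.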